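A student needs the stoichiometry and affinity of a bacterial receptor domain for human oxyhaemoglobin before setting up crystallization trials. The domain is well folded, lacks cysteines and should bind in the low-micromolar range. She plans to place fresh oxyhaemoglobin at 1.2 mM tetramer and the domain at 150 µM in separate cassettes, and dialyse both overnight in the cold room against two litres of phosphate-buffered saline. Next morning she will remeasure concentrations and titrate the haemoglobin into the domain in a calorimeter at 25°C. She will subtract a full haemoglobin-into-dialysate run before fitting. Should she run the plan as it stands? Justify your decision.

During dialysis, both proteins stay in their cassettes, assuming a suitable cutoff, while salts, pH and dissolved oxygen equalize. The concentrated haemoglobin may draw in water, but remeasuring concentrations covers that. What happens chemically inside that cassette overnight? At 1.2 mM tetramer it holds nearly 5 mM oxygenated haem. Autoxidation of even a small fraction would generate appreciable superoxide and peroxide right beside the protein. Neither a concentration reading nor a dilution blank would show whether the binding surface had suffered.

That identifies a possibility, but it took an experiment to show that it can matter. Above about 1 mM tetramer, oxyhaemoglobin dialysed overnight without reductant can stop binding its partner, even in the cold room. The evidence is narrow, and oxidation is the suspected cause. Her stock falls in that range, so she could get a trace matching the blank and abandon a perfectly good complex. Plain buffer can serve when haemoglobin is kept at tens of micromolar and used promptly after gel filtration, but her plan combines high concentration with a long wait.

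She should not run it as it stands. She should dialyse both proteins with fresh 1 mM β-mercaptoethanol, which is 140 µL of neat liquid in her two litres, and use that dialysate for dilutions and the full blank. Her domain has no disulphides to lose. The reductant must be there from the start, because adding it next morning may not restore binding.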